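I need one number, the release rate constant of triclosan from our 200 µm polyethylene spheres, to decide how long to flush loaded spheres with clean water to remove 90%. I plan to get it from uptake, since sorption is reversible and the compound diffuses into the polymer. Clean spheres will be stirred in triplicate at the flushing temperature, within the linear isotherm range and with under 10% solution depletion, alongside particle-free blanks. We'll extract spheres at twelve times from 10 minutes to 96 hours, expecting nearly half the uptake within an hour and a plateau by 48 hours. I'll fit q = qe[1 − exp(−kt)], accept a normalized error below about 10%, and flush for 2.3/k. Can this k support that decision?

I first need uptake to mirror release. With reversible sorption, a linear isotherm, the same temperature and a nearly constant bath concentration, it should, provided the flush keeps the water clean. The blanks cover losses to the vessel, and 96 hours should establish the plateau.

But 2.3/k also assumes a single exponential, and triclosan diffuses into a sphere. The outer shell fills or empties quickly, while the core lags. For diffusion control with radius a, half the exchange occurs at Dt/a² of about 0.031, and 90% at about 0.18. That makes the 90% time six times the half-time, whereas an exponential makes it only 3.3 times.

If half the uptake takes about an hour, I'd fit k near 0.7 per hour and flush for about 3.3 hours. Dt/a² would then be about 0.10, corresponding to only 77% removal. I'd leave more than twice the intended residue, and really need about six hours. The exact shortfall depends on sampling and weighting, which itself tells me k wouldn't be a true constant.

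Would my error criterion catch this? Not reliably. The exponential would run below the early points and above the later ones, while the plateau points would fit well, so the overall error could stay under 10%. A controlling water film could make the curve exponential, but I can't assume that with stirred spheres and slow polymer diffusion. A spread of sizes would lengthen the tail further.

So I won't flush for 2.3/k. I'll keep the uptake experiment, fit the spherical diffusion solution for D/a², and take the flush time as about 0.18a²/D, using the observed time to 90% uptake if that is longer. Because real flushing may clear the surface less well than stirring, I'll extract one loaded batch after that flush to confirm that no more than 10% remains.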